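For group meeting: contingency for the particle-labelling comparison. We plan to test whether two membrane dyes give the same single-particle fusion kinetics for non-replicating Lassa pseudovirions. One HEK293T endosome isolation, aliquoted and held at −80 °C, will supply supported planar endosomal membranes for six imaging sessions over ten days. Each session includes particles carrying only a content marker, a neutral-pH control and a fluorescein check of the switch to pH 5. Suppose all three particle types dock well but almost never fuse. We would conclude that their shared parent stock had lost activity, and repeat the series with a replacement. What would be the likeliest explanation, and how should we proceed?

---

Failure of particles carrying only the content marker argues against either membrane dye being responsible. A normal fluorescein response would exclude failed acidification, and pH 5 should trigger Lassa glycoprotein when LAMP1 is available. Docking says less, because attachment can survive when the machinery for fusion does not.

That leaves two shared ingredients, the parent stock and the endosome isolation. Six sessions look like six tests, but they sample one preparation of each, so they cannot assign blame to the particles. Pseudovirions generally tolerate frozen storage with only partial loss of activity. A twofold or threefold loss would still leave many events among hundreds of docked particles, whereas almost no fusion requires a much larger defect.

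Ten days at −80 °C should cause little chemical decay, so elapsed time is a minor concern. The freeze and thaw itself matters more, and every aliquot undergoes it. Ice formation concentrates solutes and can rupture, aggregate and reseal endosomes, disturbing their lipid arrangement and the orientation of their proteins. Such material may still form a convincing planar membrane. Yet each particle contacts a patch only tens of nanometres across, which must offer accessible LAMP1 and lipids that support pore opening. Modest disruption could therefore spare docking while sharply reducing fusion, particularly since Lassa needs stronger acid without LAMP1.

The likeliest explanation is that the frozen endosomes yield membranes that no longer support fusion. Confidence is only moderate, since a poor original isolation or inactive particles could look the same, but replacing the stock now risks repeating the whole failure.

Before any new series, test the existing particles on membranes from a fresh isolation, half used unfrozen and half frozen and thawed. Fusion only on the unfrozen half would mean scheduling sessions around fresh isolations, while fusion on both would implicate the old preparation. Replace the parent stock only if both fail and it also performs poorly in a cell entry assay.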